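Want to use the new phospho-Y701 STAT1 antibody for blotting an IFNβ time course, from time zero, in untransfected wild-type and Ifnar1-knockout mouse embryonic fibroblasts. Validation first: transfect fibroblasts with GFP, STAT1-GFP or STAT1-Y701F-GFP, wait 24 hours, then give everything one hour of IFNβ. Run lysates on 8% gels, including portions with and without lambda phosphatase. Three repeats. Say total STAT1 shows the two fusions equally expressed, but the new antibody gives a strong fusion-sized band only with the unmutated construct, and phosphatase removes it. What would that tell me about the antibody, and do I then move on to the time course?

The two fusions are meant to differ only at residue 701. A missing mutant band could also reflect poor expression, but equal total STAT1 signals exclude that. Both carry the same tag and undergo the same transfection and interferon treatment, while the GFP-only sample shows whether an unrelated induced protein runs at the fusion's position.

Replacing tyrosine with phenylalanine removes a hydroxyl group as well as preventing phosphorylation, so the mutant alone leaves room for an antibody that recognises the unmodified tyrosine. Loss of signal after phosphatase closes that gap. Conversely, lambda phosphatase strips many sites, but an antibody recognising some other STAT1 phosphate would generally be expected to retain signal on the mutant. A second modification wholly dependent on Y701 is formally possible, though remote for an antibody raised against this site. Degradation during phosphatase treatment would be evident in the total STAT1 blot already planned.

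The time course differs from the validation in using untransfected cells with less STAT1. Transfected DNA can itself provoke interferon production, but that does not undermine a test in which every sample is deliberately stimulated, and it cannot affect the later untransfected baseline. Lower abundance could mean a weaker signal, and a cross-reacting protein could lie near native STAT1. However, an 8% gel separates endogenous STAT1, at roughly 84 and 91 kDa, from the fusion near 120 kDa, so the existing lanes already display that region with and without phosphatase. Time zero and the Ifnar1 knockout will then show whether the native band depends on stimulation and on the receptor. A separate pilot would merely duplicate those samples.

The stated result, seen across three repeats, would be strong evidence that the antibody recognises STAT1 phosphorylated at Y701 on immunoblots, with little recognition of the unphosphorylated protein. That is the application required, so the time course should go ahead as planned.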